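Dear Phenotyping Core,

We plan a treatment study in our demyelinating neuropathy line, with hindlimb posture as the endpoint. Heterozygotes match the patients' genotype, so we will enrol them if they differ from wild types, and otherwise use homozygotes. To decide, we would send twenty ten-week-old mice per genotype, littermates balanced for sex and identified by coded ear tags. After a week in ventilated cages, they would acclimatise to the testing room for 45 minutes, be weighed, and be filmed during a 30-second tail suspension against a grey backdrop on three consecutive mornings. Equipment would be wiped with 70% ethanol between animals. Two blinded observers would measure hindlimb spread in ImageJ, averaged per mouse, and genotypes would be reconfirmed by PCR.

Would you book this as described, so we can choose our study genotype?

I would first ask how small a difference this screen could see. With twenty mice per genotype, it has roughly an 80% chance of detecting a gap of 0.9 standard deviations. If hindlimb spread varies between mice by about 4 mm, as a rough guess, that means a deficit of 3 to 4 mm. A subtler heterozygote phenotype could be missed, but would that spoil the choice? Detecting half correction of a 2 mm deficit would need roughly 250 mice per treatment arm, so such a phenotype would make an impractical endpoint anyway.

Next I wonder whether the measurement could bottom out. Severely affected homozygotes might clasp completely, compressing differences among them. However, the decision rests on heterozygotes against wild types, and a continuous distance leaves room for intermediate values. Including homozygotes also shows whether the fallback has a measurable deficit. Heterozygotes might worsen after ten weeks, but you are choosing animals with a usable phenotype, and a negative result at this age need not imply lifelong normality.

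Then there is duration: for which animals is thirty seconds long enough? It suffices when a mouse cannot spread its legs from the outset, as is likely for severely affected homozygotes. If they were your only interest, a longer suspension would add stress needlessly. Your choice turns on heterozygotes, however, which might adopt a normal posture and then fail to maintain it.

Whether and when that happens cannot be worked out from principles. It has been found experimentally that young, mildly neuropathic mice can stay spread through the first one or two minutes and show narrower angles only at four to five, while most wild types remain spread for six. Ten-week-old heterozygotes are just the sort of animal at risk, so even a useful deficit could measure near zero in your window, however many mice you send. The cause of the delay is unknown, and brief trials separated by rest cannot be assumed to reproduce it. The evidence is also limited, so other lines or ages may close earlier, later or not at all.

I would replace the three short trials with one continuous six-minute filmed suspension, ethically approved and stopped if a mouse is distressed. Measure the angle between the hindlimbs blind at 1–2 and 4–5 minutes, and enrol heterozygotes if their late angle is narrower than that of their wild-type littermates.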